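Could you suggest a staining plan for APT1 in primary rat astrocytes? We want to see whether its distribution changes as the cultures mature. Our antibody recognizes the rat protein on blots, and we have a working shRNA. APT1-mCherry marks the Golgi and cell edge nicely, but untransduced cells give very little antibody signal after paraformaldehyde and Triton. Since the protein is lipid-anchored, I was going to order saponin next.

Gentle permeabilization is the customary choice for lipid-anchored proteins, but saponin is unlikely to expose a masked epitope, which is your probable obstacle. Do not optimize toward the mCherry picture either. A bulky fluorescent tag appears to redirect APT1, whose endogenous form is mainly mitochondrial in the human lines examined.

Try denaturing antigen retrieval instead. Fix for 20 minutes at 37°C in 3% paraformaldehyde, wash, quench for 10 minutes in 50 mM ammonium chloride, and wash again. Soak the coverslips for 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, then heat them, still covered, at 95°C for 5 minutes. Cool, rinse at least three times with PBS, block overnight in 0.5% BSA, and stain.

Success has been uneven across labs, and rat astrocytes may need different conditions. Before comparing culture ages, test retrieval against Triton, each with and without shRNA, and keep the condition whose signal depends on APT1. Confirm that the astrocytes stay attached and that TOM20 and GM130 still outline normal organelles.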